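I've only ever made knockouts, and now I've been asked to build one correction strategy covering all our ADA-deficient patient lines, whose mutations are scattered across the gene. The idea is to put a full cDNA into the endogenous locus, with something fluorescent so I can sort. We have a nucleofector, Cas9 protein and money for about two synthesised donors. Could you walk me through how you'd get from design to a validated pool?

I'd insert a promoterless cassette at the ADA start codon, containing codon-optimised ADA cDNA (about 1.1 kb) without its stop codon, P2A, GFP and a polyadenylation signal. Fluorescence then depends on the endogenous promoter, and one corrected allele should suffice. Avoid giving GFP its own promoter here. It would glow whether or not ADA is made, and at some loci a downstream promoter may suppress the native one despite a polyadenylation signal between them. Check first that no patient has a promoter or exon 1 deletion, and sequence the target region in each line.

Choose guides before buying donors. Test three or four cutting within about 10 to 20 bases of the start codon, and keep a specific one giving over 70% indels. Unlike a knockout, you need the cut close to the insertion point. Give the donor 500 to 800 bp homology arms, destroy its guide site, and leave intron 1 intact because it holds an important enhancer. Save the second synthesis until you've seen results.

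Pilot in your best-growing line with little or no ADA protein, since residual protein can hide a failed donor. For a 20 µl nucleofection, start with 200,000 to 500,000 cells, 40 pmol Cas9, 100 pmol guide and 0.5, 1 or 2 µg endotoxin-free plasmid, including donor-only and mock controls. Expect a few percent knock-in. A day of DNA-PK inhibitor, such as 0.5 µM AZD7648, often helps but increases large deletions. For primary T cells or CD34 cells, use AAV6 delivery, since they tolerate plasmid badly.

Sort at 10 to 14 days, gating against the donor-only control, then expand and re-sort if necessary. The signal may be dim, especially in fibroblasts. Collect thousands of cells to keep the pool diverse, and freeze some early.

To validate, sequence both junctions using primers outside the arms, quantify targeted alleles by ddPCR, and check for backbone and top off-target edits. Then measure ADA protein and activity against unedited and healthy cells, washing well because serum contains ADA. An EHNA-treated lysate gives your background. Repeat after five passages.

If exon 1 targets or expresses poorly, spend the second donor on an intron 1 insertion with a splice acceptor and exons 2 to 12, which misses exon 1 mutations. If GFP is too dim or patients lack the promoter, use a promoter-driven ADA-P2A-GFP cassette at AAVS1 instead.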